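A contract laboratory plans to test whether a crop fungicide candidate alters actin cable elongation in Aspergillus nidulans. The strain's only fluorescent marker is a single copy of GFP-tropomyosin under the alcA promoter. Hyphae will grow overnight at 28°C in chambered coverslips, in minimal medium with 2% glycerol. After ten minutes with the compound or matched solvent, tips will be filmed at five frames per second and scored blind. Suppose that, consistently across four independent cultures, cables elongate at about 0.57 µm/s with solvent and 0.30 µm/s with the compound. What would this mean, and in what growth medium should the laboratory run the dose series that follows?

My only view of the cables depends on alcA, so the carbon source matters. Glucose represses that promoter, ethanol or threonine induces it strongly, and glycerol leaves it derepressed at a modest level. Modest expression suits a tagged tropomyosin, since an excess could stabilize cables and raise the cytoplasmic background. If cables can be tracked in four cultures, glycerol is evidently supplying enough signal. Stronger induction would risk changing the dynamics, and glucose would take away the marker.

Could the compound be acting on the reporter instead? Ten minutes is too short for reduced transcription to deplete much of a protein pool built up overnight. The tag might influence absolute speed, but both arms carry the same single copy. Matched solvent accounts for the vehicle and the disturbance of adding liquid, while blind scoring limits biased selection of cables.

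I also need the movies to resolve the difference. The rates correspond to about 0.11 and 0.06 µm per frame, which are small steps, but over three seconds the ends advance about 1.7 and 0.9 µm. Those distances are measurable, and agreement across independent cultures makes one unhealthy chamber an unlikely explanation.

The drop is about 47%. It could come from interference with formin or actin, or indirectly from lower ATP or disrupted tip growth. That limits what I can say about the target, but the laboratory asked whether elongation changes, and a dose series can quantify that without knowing the mechanism.

I would conclude with good confidence that the compound roughly halves actin cable elongation under these conditions, with its molecular target still unidentified. Run the dose series in the same minimal medium with 2% glycerol.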